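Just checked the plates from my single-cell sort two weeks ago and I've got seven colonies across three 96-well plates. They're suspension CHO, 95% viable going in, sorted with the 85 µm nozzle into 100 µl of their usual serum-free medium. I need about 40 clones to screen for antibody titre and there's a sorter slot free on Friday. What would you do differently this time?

I'd change the medium first, because single CHO cells struggle in ordinary serum-free medium. Use a CHO cloning medium, or add 25 to 50% filtered conditioned medium from a log-phase culture plus recombinant albumin at about 1 g/l.

Take Friday's slot and split the cells a day or two beforehand. Use the 100 µm nozzle at about 20 psi, single-cell mode and a viability dye, and check drop alignment on a plate lid, including the corners. Sort into 150 to 200 µl of warm medium without selection, then leave the plates well humidified and undisturbed for a week.

Sort ten plates, which gives about 48 clones at just 5% recovery. Include a few 100-cell wells for focusing and checking the medium. Keep your seven, and bank the pool for semi-solid cloning as a fallback.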